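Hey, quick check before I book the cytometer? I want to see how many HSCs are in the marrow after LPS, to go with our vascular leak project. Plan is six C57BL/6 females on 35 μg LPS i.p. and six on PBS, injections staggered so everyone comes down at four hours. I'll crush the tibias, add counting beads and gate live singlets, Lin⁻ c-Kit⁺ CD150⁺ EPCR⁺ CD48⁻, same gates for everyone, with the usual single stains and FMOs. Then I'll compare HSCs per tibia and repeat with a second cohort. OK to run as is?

Your count equals HSC number only if the same cells land in the gate after LPS as after PBS. You have avoided the familiar problem by leaving out Sca-1, which inflammation induces. Beads and a per-tibia readout handle the shift in frequencies as neutrophils leave, and staggering takes care of timing. Four hours is too short for much division, and any real HSC exit is part of what you want to measure.

That leaves the other markers. CD150, CD48 and c-Kit can shift somewhat, but EPCR concerns me most. It can be cleaved from the surface by ADAM17, and both inflammatory cytokines and thrombin promote that shedding. An LPS dose intended to cause vascular leak should supply those signals within your window, and cleavage needs no new transcription. HSCs could therefore remain in the tibia while dropping below your EPCR gate.

Would anything in the plan reveal this? Single stains and FMOs establish compensation and boundaries, but cannot distinguish a missing cell from a missing epitope. A second cohort would simply reproduce the apparent loss, which would look convincingly like egress through leaky vessels.

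I think that is a substantial risk, although I can't predict its size. Book the cytometer, but make Lin⁻ c-Kit⁺ CD150⁺ CD48⁻ cells per tibia your primary count, accepting that this population is less pure, and report EPCR intensity within it. If EPCR⁺ counts fall while the parent count holds and its EPCR signal slides downward, read that as probable marker loss rather than fewer HSCs.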